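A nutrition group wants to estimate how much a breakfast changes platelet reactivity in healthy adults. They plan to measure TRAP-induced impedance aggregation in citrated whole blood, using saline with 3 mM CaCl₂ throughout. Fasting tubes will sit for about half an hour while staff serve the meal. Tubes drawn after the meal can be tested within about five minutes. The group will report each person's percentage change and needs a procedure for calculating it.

The calculation follows from what contributes to each reading.

1. Let P be a person's response in plain saline after the blood has rested for 30 minutes. Write any reading as A = P × g × r, where g is the diluent's effect in rested blood and r is the fraction of that rested response available at testing.

2. For saline, g = 1 by definition. Its TRAP response is already full at five minutes, so r is about 1 at both times.

3. Calcium offsets some of the binding by citrate, making g roughly 1.1. However, r is only about 0.7 at five minutes, reaching 1 at 30 minutes. The reason is unestablished.

4. Rested blood therefore gives about 1.1P with calcium and P with saline. Fresh blood gives 1.1 × 0.7 × P, or roughly 0.8P, with calcium and still P with saline. The early loss outweighs the gain, so the better diluent appears to switch.

5. Suppose breakfast multiplies P by m. The planned after-to-before ratio is (mP × 1.1 × 0.7)/(P × 1.1) = 0.7m. A meal that did nothing would seem to inhibit platelets by about 30%.

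6. The unwanted factors cancel when both draws share an interval and diluent. Fix the interval first. If all tubes can be tested at five minutes, use plain 154 mM NaCl. If all can wait for the same period within 30–120 minutes, which is preferable for routine work, use 154 mM NaCl with 3 mM CaCl₂.

7. Log each delay and calculate percentage change as 100 × (after/before − 1).

These factors are approximate and rest on little evidence, so do not use them to correct mistimed readings. Verify the choice by splitting several donors' blood between diluents at the working interval and at 30 minutes, then calculating each mean paired difference with its confidence interval.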